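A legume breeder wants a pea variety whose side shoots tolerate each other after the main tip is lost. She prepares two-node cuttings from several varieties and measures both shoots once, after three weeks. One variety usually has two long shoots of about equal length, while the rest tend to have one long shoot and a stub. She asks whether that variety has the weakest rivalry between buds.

**1. Which two histories could produce the equal shoots?**

They may have grown together, with little mutual inhibition. Alternatively, one suppressed the other and then stopped, allowing it to catch up. Both histories bring the relative growth index (longer shoot divided by the sum of both) close to 0.5, so her single measurement cannot separate weak competition from strong.

**2. How can she tell them apart?**

She should measure fresh cuttings daily and draw upper against lower shoot length for each, linking consecutive days. Simultaneous growth traces the diagonal, and dominance follows an axis. Sequential growth follows an axis before veering toward the diagonal. She should count each pattern per variety and use length-versus-time curves to see whether second shoots start only when first shoots slow. Her candidate qualifies if its shoots usually grow together.

**3. What should she avoid assuming from Arabidopsis?**

Sequential growth occurs in certain Arabidopsis lines, but its frequency in pea and the cause of arrest are unknown. She should also choose an activity threshold from her own curves, and grow one-node cuttings to see whether shoots start late or stop early without a competitor.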